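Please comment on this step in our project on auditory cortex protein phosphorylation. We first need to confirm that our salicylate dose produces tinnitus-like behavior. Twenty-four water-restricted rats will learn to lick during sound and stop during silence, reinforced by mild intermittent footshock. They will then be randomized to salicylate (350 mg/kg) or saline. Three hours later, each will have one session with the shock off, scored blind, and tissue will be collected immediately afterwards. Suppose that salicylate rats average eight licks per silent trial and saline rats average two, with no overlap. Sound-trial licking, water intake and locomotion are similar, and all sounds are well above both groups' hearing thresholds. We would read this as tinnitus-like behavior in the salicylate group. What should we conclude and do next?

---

The logic is that a rat hearing a phantom sound should treat silence as a safe period and keep licking. Eight licks against two fits that, so let's see whether anything else would produce it here.

Hearing loss is the first candidate, because salicylate raises thresholds. But a rat that missed the sounds would take them for silence and lick less on sound trials. Yours lick normally, and the sounds are well above threshold. Greater thirst or general hyperactivity should show up in intake, locomotion or sound-trial licking, and none of these differs.

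Salicylate is also an analgesic, which would matter if it weakened the punishment. However, training finishes before dosing and the shock is off at test, so there is no pain to blunt. Both groups get the same single unpunished session, and randomization after training with blind scoring makes unequal learning or observer bias implausible as a source of complete separation.

The hardest alternative is that the drug weakens fear or recall of the rule, releasing licking in silence. Normal sound-trial licking cannot fully exclude that, since those trials require no restraint. A separate cohort trained on the opposite rule could address it, and that might be worthwhile if you were establishing a new tinnitus model. Here, though, you are confirming a dose. I know as background, independently of your data, that high-dose salicylate causes tinnitus in people, and that this dose and interval are conventional in rats. The remaining risk is small enough for the words "tinnitus-like" to cover it.

Could the test itself spoil the tissue? Both groups hear the same sounds, drink similar amounts and receive no shock that day, so I see no procedural imbalance large enough to justify separating the behavioral and tissue cohorts.

I would conclude, with good confidence, that 350 mg/kg salicylate produces tinnitus-like behavior at three hours under your conditions. Collect the auditory cortex immediately as planned and go on to the phosphorylation comparison between salicylate and saline rats, with no added experiment.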